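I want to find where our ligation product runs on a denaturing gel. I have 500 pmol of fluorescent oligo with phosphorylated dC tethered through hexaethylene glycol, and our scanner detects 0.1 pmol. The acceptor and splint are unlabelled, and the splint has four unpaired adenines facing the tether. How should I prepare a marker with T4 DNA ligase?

Leftover splint won't be mistaken for product, because it carries no dye.

You do have stacked bases opposite a flexible link. When such a stack is overlong, it probably holds the ends apart, which is why thymidines or a two-base spacer ligate better here. Expect only about a fifth of your oligo to join.

That would matter for a yield measurement, but you want a band's position. The splint comes off in the gel, so the product runs identically whichever spacer made it.

Use the splint you have. Incubate 3.3 µM oligo, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and 30 µM ATP for six hours at 20°C. Load 10 pmol beside unreacted oligo, which gives roughly twenty times the product you need to see it.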